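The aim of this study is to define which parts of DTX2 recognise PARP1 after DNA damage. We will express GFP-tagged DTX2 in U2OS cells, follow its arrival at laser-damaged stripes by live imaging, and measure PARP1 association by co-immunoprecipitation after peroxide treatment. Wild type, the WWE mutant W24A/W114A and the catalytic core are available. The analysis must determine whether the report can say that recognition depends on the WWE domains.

A hasty report would declare the WWE domains required as soon as the mutant and core lost their signals. That inference fails for tankyrase. In HEK293T cells, W24A/W114A does not induce modification of a tankyrase fragment and the core does not bind, while overexpressed DTX2 without its WWE domains binds and monoubiquitylates it. Whether PARP1 behaves similarly is an open question, which we will test as follows.

1. We will add DTX2 176-622. This is the decisive construct, because it removes the WWE domains while keeping the proline-rich region that the core, 384-622, also lacks.
2. We will express wild type, point mutant, deletion and GFP-only vector side by side at two or three doses, with and without damage. The core will be a secondary comparison.
3. We will match immunoprecipitation samples by soluble DTX2 on input blots. For imaging, we will confirm that each construct reaches the nucleus and compare cells with similar nuclear fluorescence before damage.
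4. We will subtract the GFP-only background and score PARP1 association separately from recruitment, since arrival at a stripe does not establish binding to PARP1.
5. We will repeat the comparison in independent transfections and apply the following rules to each readout.

If the deletion fails, or works only when more abundant than wild type, we will not describe the domains as dispensable. We will call them required only with evidence that the failing deletion is folded, such as limited proteolysis compared with wild type.

If the deletion works at matched levels, that will leave open whether intact DTX2 uses its WWE domains. In that event, whatever the point mutant does, we will report that residues 176-622 are sufficient for that readout when overexpressed in these cells.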